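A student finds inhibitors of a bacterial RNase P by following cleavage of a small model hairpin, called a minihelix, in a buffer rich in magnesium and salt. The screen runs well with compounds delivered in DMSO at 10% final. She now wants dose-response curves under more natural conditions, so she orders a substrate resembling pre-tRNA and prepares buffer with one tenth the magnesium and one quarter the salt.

Most people would begin by keeping 10% DMSO, since the enzyme is the same.

Question 1. What should she expect if she does?

She should expect much slower cleavage, perhaps too slow to use. Enzyme, substrate and buffer jointly set solvent tolerance, which can be 30% DMSO in a high-salt minihelix reaction but around 2% in the more natural one. Whether substrate or buffer matters more is unresolved.

Question 2. How can she detect the problem?

Vehicle wells cannot reveal it once they are defined as full activity. She should omit inhibitors, test 0, 0.5, 1, 2, 5 and 10% DMSO in the new assay, and calculate initial rate with solvent / initial rate without. Values near one mark usable levels. Few RNase P systems have been characterized this way, so her own values take priority.

Question 3. What if her doses require more DMSO than that?

She can make stronger stocks or dissolve fresh compound in PEG 200, starting with 10% in the reaction. She must verify that the compounds stay dissolved and that PEG passes the same rate test.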